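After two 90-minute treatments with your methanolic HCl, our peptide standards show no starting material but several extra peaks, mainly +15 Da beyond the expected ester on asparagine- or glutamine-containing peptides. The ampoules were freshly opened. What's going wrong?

The extra 15 Da is almost certainly conversion of asparagine or glutamine side-chain amides into methyl esters. That adds 15.000 Da, compared with 14.016 Da for normal esterification. With no starting material left, you are probably overtreating, and two 90-minute rounds are far more than these peptides need.

1. Excess exposure to acid is the likeliest cause, since methanolic HCl attacks amides directly. Carboxyl groups react much faster, so shorten each round to 15 minutes. In a fume hood, add 80 µL of anhydrous 3 M methanolic HCl, react, dry, and repeat once. That should give nearly complete esterification with fewer side products.

2. Heat accelerates the reaction. Keep it at about 20 °C and evaporate promptly with the concentrator's heating off.

3. Residual water can promote deamidation, followed by esterification to the same product. Fresh ampoules make wet reagent unlikely, but dry the peptides thoroughly, then twice more from methanol. Check untreated standards for a 0.984 Da shift too, in case they were already deamidated.

The quickest test is to run one affected standard for 15, 30, 60 and 90 minutes per round. A growing +15 peak confirms overtreatment, while a constant proportion suggests prior deamidation. Keep to two 15-minute rounds provided they give at least 95% esterification.

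If some persists, allow +15.000 Da on asparagine and glutamine as a variable modification and quantify against labelled standards treated alongside. If it remains substantial, skip esterification and enrich with Fe-NTA in 80% acetonitrile with 0.1% TFA.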